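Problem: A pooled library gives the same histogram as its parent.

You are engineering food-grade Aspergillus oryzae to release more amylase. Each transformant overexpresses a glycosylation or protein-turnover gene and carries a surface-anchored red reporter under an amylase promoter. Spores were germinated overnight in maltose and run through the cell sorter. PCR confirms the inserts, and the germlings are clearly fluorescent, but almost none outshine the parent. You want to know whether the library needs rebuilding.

Keep the library and screen it later. Glycosylation and protein turnover probably limit output only when secretion is heavy, so an improved clone can look ordinary as a germling. Tightening the gate would mostly select noise. Older mycelium will not pass the nozzle, but its protoplasts will, and wall digestion can leave enough surface-reporter fluorescence to sort on.

These starting conditions come from Trichoderma reesei:

1. Measure the parent's secreted amylase daily to find when it rises strongly. This harvest time is the most important choice.
2. Grow fresh pooled spores in minimal medium with 2% glucose for 24 hours at 28 °C. Treat the parent identically throughout.
3. Transfer one-tenth volume into maltose induction medium. Shake at 160 rpm until your chosen harvest, initially about 72 hours.
4. Digest the hyphae at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are abundant.
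5. Filter out debris, hold the cells in about 1 M sorbitol, and use low sorting pressure.
6. Look for a bright tail beyond the parent. If there is none, try a later harvest.
7. Sort the brightest cells singly into minimal medium with 2% glucose and 1 M sorbitol. Expect about a third to survive, so collect triple the number needed.
8. Regenerate for 96 hours at 28 °C with gentle shaking, then transfer 10 µL to potato dextrose agar for sporulation.
9. Assay amylase in flasks around day five of induction, normalized to mycelial protein. Include random transformants to measure enrichment and a marker-matched parent, since an underproducing auxotroph inflates gains.

The evidence is thin, and the effect of timing has not been separated from those of inducer and cell form. Check that your protoplasts outshine a reporter-free control. Their signal could be internal, so let the flask assay decide which clones you keep.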